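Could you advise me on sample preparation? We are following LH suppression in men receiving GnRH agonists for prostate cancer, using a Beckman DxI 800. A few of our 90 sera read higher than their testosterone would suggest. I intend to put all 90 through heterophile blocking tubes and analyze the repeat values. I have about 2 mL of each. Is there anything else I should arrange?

Arrange Roche Cobas measurements, starting with the questionable sera untreated. On your assay, the tubes leave most results nearly unchanged but can inflate a substantial minority 2- to 40-fold, which would resemble failed suppression.

If you still want blocking, test each serum with and without it on both platforms, and inspect every treated/untreated ratio, since the median hides jumps. Discard treated values that rise only on DxI, and pursue untreated discrepancies regardless. Evidence in men is thin, so check several interference-free sera alongside yours.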